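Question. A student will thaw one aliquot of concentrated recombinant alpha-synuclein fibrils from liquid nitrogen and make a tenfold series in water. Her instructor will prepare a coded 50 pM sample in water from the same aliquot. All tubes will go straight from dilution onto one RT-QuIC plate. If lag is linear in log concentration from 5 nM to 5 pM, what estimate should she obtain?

Model answer. Inferring amount from activity requires sample and reference to be equally potent per unit mass, and unequal handling can upset that. Fibrils frozen after dilution in water can seed faster, possibly by fragmenting, so standards treated that way make unknowns read low.

Here, however, the only freeze precedes dilution and is shared by every tube. Standards and sample also have the same diluent, so neither gains an advantage.

She should obtain about 50 pM, within replicate scatter. She can fit lag = a − b × log10(concentration) and read the coded sample directly from the line, without correction.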